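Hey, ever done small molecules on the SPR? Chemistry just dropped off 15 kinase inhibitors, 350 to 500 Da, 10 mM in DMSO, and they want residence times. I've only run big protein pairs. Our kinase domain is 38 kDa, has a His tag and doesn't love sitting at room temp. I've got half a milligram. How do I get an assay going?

I'd anchor the kinase stably, work at 15 °C and use single-cycle kinetics, which avoids regeneration. Half a milligram is plenty, as each surface takes only a few micrograms. Freeze it in small aliquots.

- Use capture coupling on an NTA chip, because plain His capture drifts too much for slow off-rates. Load nickel, activate with EDC/NHS, inject kinase at 10 to 20 µg/mL in amine-free buffer near pH 7.4, then block. A reversible, fast-dissociating inhibitor can protect the site during coupling.

- Aim for 2,000 to 4,000 RU. A 400 Da compound then gives a theoretical maximum of about 20 to 40 RU, though expect less.

- Start with 50 mM HEPES pH 7.4, 150 mM NaCl, 10 mM magnesium chloride, 0.5 mM TCEP, 0.01% Tween 20 and 1% DMSO. Dilute stocks 100-fold into DMSO-free buffer, then onward in running buffer, prediluting poorly soluble ones in DMSO. Include solvent correction from about 0.5 to 1.5%, since small mismatches swamp the signal.

- Try a known, fast-dissociating inhibitor first, and repeat it between compounds to track surface activity.

- Scout all 15 at 100 nM and 1 µM, with the most potent last. Then run five threefold concentrations around each apparent KD, going higher for slow binders. Use 50 µL/min or more, 60 to 120 second injections and 10 to 30 minutes of dissociation, with matching blanks.

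Double reference against an activated and blocked channel and fit a 1:1 model with mass transport. Residence time is 1/kd. If the signal falls less than about 5%, extend dissociation or report a lower limit. Rebinding inflates residence times, so confirm the best compounds at lower density. Very slow ones may each need a fresh surface.

If coupling kills the kinase, try light biotinylation and streptavidin capture, or fresh His capture each cycle for the faster compounds.

Before starting, ask chemistry for IC50s and whether any are covalent, and warn them that residence times at 15 °C will usually be longer than at 37 °C.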